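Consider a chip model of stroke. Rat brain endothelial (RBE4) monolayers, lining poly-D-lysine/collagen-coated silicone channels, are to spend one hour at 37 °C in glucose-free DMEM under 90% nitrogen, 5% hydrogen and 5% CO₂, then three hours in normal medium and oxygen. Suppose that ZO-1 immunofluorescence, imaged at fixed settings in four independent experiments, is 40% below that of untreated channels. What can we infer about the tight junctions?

My first question is whether the cells really become hypoxic, because silicone stores and transmits oxygen. With the whole chip in anoxic gas, that permeability also lets oxygen escape. For a few millimetres of silicone, I roughly estimate equilibration over tens of minutes, so the hypoxia may be shorter and milder than the nominal hour. Glucose withdrawal still applies, however. This affects how I describe the insult without undoing the measured difference.

Next I consider whether dimmer staining means altered junctions. ZO-1 links junctional membrane proteins to actin, and energy depletion followed by reoxygenation can displace it or promote its loss within hours. Fixed settings and four experiments make a 40% imaging fluctuation unlikely. Detachment could also lower the signal, but to explain it all, roughly two fifths of the monolayer would have to disappear. That is unlikely after a brief insult on a coated surface and would be evident in the same images.

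I would infer that the deprivation and recovery treatment reduces detectable ZO-1, most likely reflecting disturbed tight junction organisation that has not recovered by three hours. Broken or faded staining along cell borders would reinforce that reading. Intensity alone does not distinguish degradation from redistribution, and this single endpoint does not separate damage during deprivation from damage on reoxygenation. Nor does it mean that the barrier is 40% weaker, particularly as RBE4 monolayers are fairly leaky to begin with. A claim about permeability would need tracer flux or electrical resistance measurements.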